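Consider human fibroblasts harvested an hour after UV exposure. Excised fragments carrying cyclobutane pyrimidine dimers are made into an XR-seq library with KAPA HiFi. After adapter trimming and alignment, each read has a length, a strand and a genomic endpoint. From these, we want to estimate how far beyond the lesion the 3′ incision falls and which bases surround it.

A read can arise in two ways. A ligated fragment is trimmed back to its true end. An unligated fragment can amplify when the primer anneals to insert bases matching the adapter's start. Trimming removes those bases, so this read ends roughly three or more nucleotides early, with the match immediately downstream. Counting all endpoints therefore shortens the distance and invents a motif.

Let p be the product of the background frequencies of the adapter's first three bases. Suppose a fraction m of reads at one length is misprimed. If all of these have matching flanks, and genuine reads match by chance, the matching fraction is

f = m + (1 − m)p, so m = (f − p)/(1 − p).

Measure f at each length from the three downstream reference bases, respecting strand. Truncation predicts f/p well above one, especially in short reads.

If that holds, discard matching reads at all lengths, since their true ends cannot be recovered. This also removes a fraction p of genuine cuts, roughly 1–2%, so apply the identical exclusion to background sites.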